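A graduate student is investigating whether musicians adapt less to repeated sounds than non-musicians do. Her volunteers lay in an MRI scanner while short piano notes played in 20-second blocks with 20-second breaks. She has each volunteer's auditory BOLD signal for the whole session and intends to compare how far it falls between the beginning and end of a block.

**1. Why would a smaller fall in musicians not settle her question?**

Every note produces a positive response and then an undershoot that subtracts from later responses. The first peak is barely affected, whereas in a linear model the plateau scales with each note's net area. One second at 1 followed by three seconds at −0.20 has area 0.40. Changing the tail to −0.14 gives 0.58, a plateau about 45% higher with no adaptation involved.

**2. How should she analyze the recordings?**

She should verify that the signal has recovered by the last four seconds of rest and express it as percent change from their mean. For each volunteer, she then averages 4–6 s after onset (transient), 12–20 s (sustained), and 26–30 s (offset), checking the windows against both groups combined. An early window of 8–12 s could already include undershoot.

Next she tests group differences in all three measures and in sustained minus transient. Most importantly, if offsets may differ, she repeats the sustained test in musicians and non-musicians matched for offset, supplementing it with `sustained ~ group + transient + offset`.

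Finally, she convolves the event from the first answer with a single-gamma filter peaking at 5 s, then with her note sequence. Leaving adaptation out, she varies only the negative amplitude to approximate each group's offset and looks for a plateau gap. This check is qualitative because other parameters could fit too.

**3. What may she conclude?**

Unequal transients suggest that responsiveness or gain contributes. Equal transients, with a shallower offset in the higher-plateau group, leave undershoot as a possible explanation. A gap that remains when confidence intervals support comparable transients and offsets makes altered adaptation more believable. Both mechanisms can operate, and adjustment can erase real effects sharing a cause with undershoot. The approach has had little testing, and undershoots may be vascular, so they do not establish inhibition.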